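A transporter biochemist would naturally assume that plenty of a supposedly permeant reagent will modify every inward-facing cysteine. If binding falls only partway, the modified protein must still work. Yet too little reagent may be crossing the membrane, and with enough detergent the inhibition can become complete.

Someone measuring a peptide released by leaky bacteria in a reactor makes a similar assumption about acid extraction. Chromatography can then miss nearly all the product, probably because membrane vesicles enclose it. Heat the liquid in detergent, run a gel, and the peptide appears.

Both people risk taking a measure of access for a measure of the target. Now consider a plant experiment.

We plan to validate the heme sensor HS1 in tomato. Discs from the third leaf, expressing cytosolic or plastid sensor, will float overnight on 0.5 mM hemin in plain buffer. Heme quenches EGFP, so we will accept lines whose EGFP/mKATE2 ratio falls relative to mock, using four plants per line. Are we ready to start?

Look at where the test compound begins: outside the tissue that holds its detector. Whenever a boundary slows passage, the response comes out too small. Here hemin corresponds to the cysteine reagent, and the leaf's cuticle, walls and membranes to the cell membrane or vesicle. The sensor, like the hidden peptide, could be perfectly sound, and we would discard good lines.

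In Nicotiana benthamiana discs, hemin can leave even the cytosolic ratio unchanged, probably because little is taken up. Reports from other laboratories are mixed, so for tomato this is a suspicion to test. Nor can we simply borrow detergent, since surfactants are untested for this job.

Instead, add treatments that act on the leaf's own heme synthesis. Give 0, 0.5, 1 and 2 mM of the precursor 5-aminolevulinic acid, or ALA, in 20 mM Tris, pH 7.4, for 24 hours in darkness. Give other discs 0, 125, 250 and 500 µM of the inhibitor gabaculine for 24 hours. If ALA works where hemin doesn't, suspect delivery. Accept lines whose ratio falls with ALA, rises with gabaculine, and at baseline is independent of expression level.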